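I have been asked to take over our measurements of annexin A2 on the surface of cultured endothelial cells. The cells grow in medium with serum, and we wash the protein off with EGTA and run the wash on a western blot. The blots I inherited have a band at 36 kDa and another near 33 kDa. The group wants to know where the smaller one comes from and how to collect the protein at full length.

My first thought is plasmin, since annexin A2 promotes its formation. But the lower band can come mainly from a chymotrypsin-like activity, probably supplied by the serum, even at 2%. Both enzymes clip the N-terminus, apparently about five residues apart, so their products can pass for one band. If I block either, the other keeps cutting, and the 36 kDa signal understates the surface pool. I need to block both together.

1. I will set up untreated, chymostatin-only, α2-antiplasmin-only and combination wells. The doses are 30 µM chymostatin, added fresh because it decays in water, and 0.66 µM α2-antiplasmin.
2. I will duplicate the set and strip one copy beforehand with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C. This lets me follow newly displayed protein, where plasmin's share shows more clearly.
3. The inhibitors go into the usual medium from the start, for up to 24 hours.
4. I will save the medium, elute with EGTA, resolve 30–36 kDa well and probe with a C-terminal antibody. Lysate of stripped cells will mark full length.
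5. I will read position and sharpness as well as intensity. A band that sharpens, shifts slightly upward or gains a companion near 31 kDa suggests another protease is still working. Success means barely any signal below 36 kDa.
6. I will test our serum and supplement with a chromogenic chymotrypsin substrate, taking even weak activity seriously.
7. Plasmin inhibitors can increase release of membrane-bound annexin A2, so I will clear the saved medium at 2,000×g for 5 minutes, pellet at 17,000×g for 30 minutes and blot the pellet.

The support for this is qualitative and comes from one endothelial line. The cut sites are inferred and the chymotrypsin-like enzyme is unidentified, so I will repeat the comparison whenever our cells, serum lot or medium change.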